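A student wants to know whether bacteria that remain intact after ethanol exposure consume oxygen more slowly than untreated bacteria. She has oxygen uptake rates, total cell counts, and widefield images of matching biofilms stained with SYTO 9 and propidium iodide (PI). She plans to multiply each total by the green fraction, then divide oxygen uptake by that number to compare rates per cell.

Question 1. How could her calculation create a false slowdown?

Answer. Her denominator may include damaged cells. Those that have apparently lost their nucleic acids bind no PI, but retain a border of SYTO 9 that PI cannot remove. Widefield imaging makes these rings look like intact cells. Unless PI staining outside cells is substantial, green sets an upper limit on survival and red a lower limit on damage. Her rate per cell could thus be too low.

Question 2. How should she correct it?

Answer. She should resolve the cells by structured illumination and count PI-negative green centres (I), red centres (R) and hollow rings (H), then replace the green fraction with I/(I+R+H). This raises the rate by a factor of 1+H/I. If a third of green cells were hollow, it would rise 1.5-fold.

Question 3. Can she borrow that factor from another experiment?

Answer. No. The evidence is qualitative, and laboratories have had differing results. She must look for rings in her own treated, untreated and killed samples, and add colony counts before calling intact cells survivors.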